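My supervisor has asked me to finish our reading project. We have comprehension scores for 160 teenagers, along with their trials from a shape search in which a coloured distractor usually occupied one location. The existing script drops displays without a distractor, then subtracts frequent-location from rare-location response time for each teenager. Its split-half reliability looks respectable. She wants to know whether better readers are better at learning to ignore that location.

A quick correlation could credit learning for differences in distractibility, since strongly captured teenagers have more to suppress. I need those dropped displays back. I'll calculate capture as rare-location minus distractor-absent time, keeping the two scores' rare-location trials separate, and report the reading correlation both raw and controlling for capture.

That respectable reliability might also come from a few extreme teenagers. I'll flag bivariate outliers on the odd-versus-even plot using robust distances, then report reliability and correlations with and without them. Only a link that withstands both checks counts as evidence about learning.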